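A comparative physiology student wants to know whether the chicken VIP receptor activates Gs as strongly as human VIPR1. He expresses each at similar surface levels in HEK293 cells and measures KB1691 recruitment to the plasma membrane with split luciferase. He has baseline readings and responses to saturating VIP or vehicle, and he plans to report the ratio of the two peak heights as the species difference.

**1. Why might this ratio misrepresent Gs activation?**

KB1691 also reports Gq/11-dependent activity. Human VIPR1 activates both families, so its early peak is a mixture. A species difference in Gq/11 coupling could therefore pass for a difference in Gs. Subtracting vehicle does not help, since VIP triggers both components.

**2. What should he measure instead?**

For each receptor, he should incubate cells with the Gq/11 inhibitor YM-254890 at 1 µM for 30 minutes at 37°C, with a parallel set in matched 0.1% DMSO. Without removing either, he records a 5-minute baseline and a 30-minute response. With L as luminescence and L₀ as its baseline mean, ΔLum = mean(L/L₀, VIP) − mean(L/L₀, vehicle) within each pretreatment. The inhibitor-treated curves give the Gs comparison.

**3. Can he apply the human receptor's correction to the chicken receptor?**

No. The Gq/11 share varies with receptor and compartment, and the evidence covers only two overexpressed receptors. He must overlay the chicken receptor's own treated and untreated time courses, and may omit the inhibitor only if they match.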